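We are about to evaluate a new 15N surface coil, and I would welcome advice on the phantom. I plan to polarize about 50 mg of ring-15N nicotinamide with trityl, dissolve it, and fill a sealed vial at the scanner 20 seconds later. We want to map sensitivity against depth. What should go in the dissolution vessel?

Neutral buffer is customary, but it can leave a good coil looking dead. In at least one setup, it erases the ring signal in transit, and neither D2O nor a transfer magnet helps.

Start with 4 mL of pH 13 medium containing 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH. Your vial needs no neutralization, which would sacrifice about 80% of the polarization. Because experience differs between labs, also run a neutral sample with matching batch, EDTA, volume, route and delay. Unless it performs equally well, map the coil with the alkaline phantom.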